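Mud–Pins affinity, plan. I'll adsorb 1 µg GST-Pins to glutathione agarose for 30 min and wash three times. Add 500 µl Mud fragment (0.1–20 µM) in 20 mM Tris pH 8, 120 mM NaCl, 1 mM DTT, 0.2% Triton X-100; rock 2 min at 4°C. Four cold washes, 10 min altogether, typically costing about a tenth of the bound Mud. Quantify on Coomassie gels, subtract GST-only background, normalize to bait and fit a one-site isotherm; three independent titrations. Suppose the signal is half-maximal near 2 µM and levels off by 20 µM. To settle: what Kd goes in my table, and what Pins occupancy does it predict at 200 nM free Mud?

The buffer, dilute Triton and DTT are unlikely to disturb this interaction much, and the GST-only subtraction handles sticking to tag and agarose. The beads also remove Mud from solution, but 1 µg of bait is roughly 10–25 pmol, or 20–50 nM in 500 µl, which is negligible against a 2 µM midpoint.

The washes remove bound Mud as well as free. A uniform 10% loss only rescales the curve, but it also reveals the kinetics. Losing a tenth in 600 seconds implies an off-rate of roughly 1.8 × 10⁻⁴ per second, or a half-life of about 65 minutes. Rebinding within the beads could hide faster dissociation, but a true Kd of 2 µM with so little bait would hardly retain 90% through four washes.

That makes the cold rocking step decisive. Binding approaches equilibrium at a rate of kon[Mud] + koff, which at a concentration equal to Kd is just twice the off-rate. The half-time there is over half an hour, and only two minutes are allowed. The curve therefore measures how much Mud is needed to fill the sites quickly. It will still level off and reproduce well.

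Half-filling in 120 seconds at 2 µM gives kon of about 0.69/(120 × 2 × 10⁻⁶), or 3 × 10³ per molar per second. Dividing the off-rate by this gives roughly 60 nM, assuming simple one-step binding. Diffusion into the beads makes that estimate approximate.

No equilibrium Kd should go in the table from this protocol, and 2 µM should appear only as a two-minute half-saturation value. The likely Kd is roughly 60 nM, predicting about 75–80% occupancy at 200 nM free Mud, rather than the 9% implied by 2 µM. To measure it, titrate from about 5 nM to 2 µM for at least six hours and confirm that an overnight incubation gives the same midpoint. Use larger volumes or less bait with more sensitive detection, or fit for ligand depletion, which will then matter.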